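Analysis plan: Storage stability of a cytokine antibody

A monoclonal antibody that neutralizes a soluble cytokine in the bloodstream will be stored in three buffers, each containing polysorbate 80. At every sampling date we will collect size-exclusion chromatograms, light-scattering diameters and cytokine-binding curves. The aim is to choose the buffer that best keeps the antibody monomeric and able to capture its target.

Formulations are usually ranked by size and binding, which cannot show whether anything enters a cell. That gap matters for polyethyleneimine siRNA polyplexes: with 0.1% polysorbate 80 and apolipoprotein E, they look nearly normal in buffer, yet serum-free glioma cultures fail to take them up. This product contains no polyplex and acts outside cells, so size and binding address what we need to know. We will compare monomer content and binding with their starting values, retain the polysorbate, and select the buffer that best preserves both.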